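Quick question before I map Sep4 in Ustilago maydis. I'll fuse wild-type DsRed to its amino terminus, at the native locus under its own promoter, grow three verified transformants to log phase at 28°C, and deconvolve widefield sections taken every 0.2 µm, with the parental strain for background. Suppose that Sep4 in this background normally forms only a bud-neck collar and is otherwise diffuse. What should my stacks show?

Your tagged cells will differ from the parent in more than fluorescence, because wild-type DsRed is an obligate tetramer with a tendency to aggregate. Septins already assemble into complexes and filaments, so a tag that joins four Sep4 molecules can cross-link those assemblies. Native expression doesn't remove this risk: the association is very tight, and every Sep4 molecule in a haploid replacement strain carries the tag. All three transformants would share the artefact, while the parent only tells you about autofluorescence.

DsRed also matures slowly, with a half-time of roughly ten hours or more, whereas your cells double in roughly two to three hours. As a rough estimate, only a fifth or less of the tag will be red during log growth. Signal will therefore be weak and biased towards old protein, including any persistent aggregates. Deconvolution can't correct either problem.

I would not expect a faithful collar-plus-diffuse pattern. The likeliest result is dim fluorescence with artificial puncta, clumps or possibly bars and fibres, alongside faint, irregular or missing collars. Misshapen necks or separation defects may appear if septin function suffers, although the exact pattern can't be predicted. Before mapping, switch to a fast-maturing monomeric tag such as mEGFP (carrying A206K) on a flexible linker, and check that growth and morphology match the parent. That should show the collar and diffuse pool, and any additional structure should be confirmed with a different tag or by immunostaining untagged Sep4.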